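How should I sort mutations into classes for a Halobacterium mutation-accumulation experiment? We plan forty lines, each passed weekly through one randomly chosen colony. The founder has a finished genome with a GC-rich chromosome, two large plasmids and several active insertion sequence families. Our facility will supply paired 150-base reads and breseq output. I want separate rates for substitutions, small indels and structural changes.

People usually ask first about selection distorting the spectrum, but your random single-colony bottlenecks keep that small.

The harder issue is that you're sorting by size when the largest additions are both longer than your reads and already present elsewhere in the genome. Software may describe such an event by its edges alone, probably because everything in the middle maps to another location. Many insertion sequences copy a few bases of their landing site, and that little repeat can be all that reaches the table. Each such entry, taken literally, raises your indel rate and lowers your structural rate.

Build the classification around the fact that "(8 bp)1→2" in breseq can mean a kilobase or so of inserted element, with no mobile-element label. Before counting indels, pull out all changes from one copy to two, and provisionally move those of about 8–11 bp to the insertion class. Changes within homopolymers or existing repeats usually reflect slippage and can stay.

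Next, open the alignments with clipped bases visible. Reads holding both adjacent copies between unique flanks return a call to the indel class, while reads running into opposite element ends support an insertion. Test representatives of each length by flanking PCR against the founder, with enough extension for several kilobases. Count a duplication and its associated junctions as one event, and report confirmed and inferred insertions separately, since the length rule's error rate is unknown.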